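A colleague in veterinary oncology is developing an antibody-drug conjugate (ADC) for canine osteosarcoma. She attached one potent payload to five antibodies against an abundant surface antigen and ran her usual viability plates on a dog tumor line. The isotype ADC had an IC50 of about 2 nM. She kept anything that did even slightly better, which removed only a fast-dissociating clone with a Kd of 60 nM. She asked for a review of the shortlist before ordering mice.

The excluded clone should be reconsidered, because these plates could hardly have detected its activity. Estimate occupancy as C/(C + Kd), with C set to the isotype IC50. Ignoring avidity, 2/(2 + 60) is about 3%. Cells die from pinocytosed conjugate or free payload before this antibody engages much antigen. Yet it could be the best in a tumor, where tight binders tend to be trapped near vessels and cleared faster through their target. Even her generous cutoff can lose the winner.

She should redo the selection as follows.

1. Test specific cell binding after conjugation, titrating well above each Kd, and confirm internalization. Advance everything that passes and has acceptable conjugate quality.
2. Use the viability plates, with an antigen-negative line added, to describe payload sensitivity and background killing. If mice are limited, keep a spread of affinities and epitopes.
3. Compare xenografts at equimolar doses and matched drug loading. Include the isotype ADC to establish target dependence.
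4. Lower the dose about threefold at a time until candidates separate, since a high dose can make them all look excellent. Watch for regrowth for six to seven weeks.
5. Stain tumors for the administered IgG at 24–72 hours to see how far it spreads from vessels. Measure circulating antibody for at least three weeks, because first-week exposure can look identical.
6. Pick the lead on lasting control at low doses and on tolerability, which will need separate assessment in dogs.

Support for moderate binders comes from few antibodies, which also differed in epitope and format and did not bind the host's antigen. It sets no ideal Kd and may not extend to sparse antigens, blood cancers or payloads without bystander activity. Her own low-dose groups will show whether this clone deserves to lead.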